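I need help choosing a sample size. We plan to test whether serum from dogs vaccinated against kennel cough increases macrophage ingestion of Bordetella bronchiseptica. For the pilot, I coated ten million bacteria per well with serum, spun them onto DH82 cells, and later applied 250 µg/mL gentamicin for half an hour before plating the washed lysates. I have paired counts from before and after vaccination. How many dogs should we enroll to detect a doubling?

Your pilot counts combine ingested bacteria with any that outlasted the antibiotic on cell surfaces or plastic. True recovery might be only 1,000 per well. With a few thousand external survivors added, a doubling looks like a modest rise, and enrolling more dogs cannot remove that bias.

Begin by establishing complete killing. Incubate ten million serum-coated bacteria, without macrophages, in 0.25, 0.5, 1 and 2 mg/mL gentamicin for half an hour at 37 °C. Remove the drug by washing and culture the entire volume. Use the smallest concentration that is colony-free every time. Around 1 mg/mL is a reasonable expectation, although it is not established for your system.

Then repeat the pilot with an unspun, one-hour infection at about 100 bacteria per cell. Centrifuging cytotoxic bacteria onto macrophages promotes leaks that expose ingested bacteria to the drug. If lactate dehydrogenase before lysis exceeds the uninfected level, shorten the infection.

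Finally, calculate each dog's log2 ratio of recovery after versus before vaccination. Use the standard deviation of those new values in a paired power calculation for a mean difference of one.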